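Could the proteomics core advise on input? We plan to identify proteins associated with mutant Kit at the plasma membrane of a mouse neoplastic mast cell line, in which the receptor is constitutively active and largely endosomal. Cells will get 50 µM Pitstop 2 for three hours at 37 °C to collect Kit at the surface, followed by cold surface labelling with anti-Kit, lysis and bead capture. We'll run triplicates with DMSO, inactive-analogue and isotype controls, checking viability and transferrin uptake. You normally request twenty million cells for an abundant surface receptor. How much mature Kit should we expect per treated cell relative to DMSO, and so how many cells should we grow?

The tempting calculation treats mature Kit as a fixed pool that moves from endosomes to the surface, giving the same total as DMSO and a larger accessible fraction. Over three hours, however, a constitutively active receptor can turn over substantially. Blocking uptake does not itself retrieve endosomal Kit, which may continue to lysosomes. Surface accumulation then depends on recycling and on delivery of newly matured receptor.

If that supply continues and internalisation stops, mature Kit could rise because it escapes degradation. Yet clathrin also works at the Golgi and endosomes, and Pitstop 2 has effects beyond clathrin, making 50 µM for three hours a considerable exposure. Reduced synthesis or export could starve the mature pool while degradation continues. Kit held at the surface is also exposed to ectodomain shedding, which would remove the epitope needed for capture. There is thus a real risk that treatment leaves less mature Kit per cell, and the stated facts fix neither the size nor the direction of the change.

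The planned controls would not settle this. Cells can remain viable while losing a receptor, and reduced transferrin uptake says nothing about Kit abundance. The inactive analogue and isotype address specificity, but do not establish yield. Moreover, twenty million cells assumes an abundant surface receptor, which is doubtful even for the DMSO arm, where Kit is largely internal.

No ratio should therefore be quoted before one small pilot at the intended dose and duration. Blot equal cell numbers from treated and DMSO cultures, resolving mature from immature Kit in the lysate and running the surface capture alongside. The lysate gives the requested ratio, while the capture sets the input. If surface recovery rises, grow twenty million cells per sample divided by the DMSO yield expressed as a fraction of the core's usual receptor yield; one quarter would mean eighty million. If mature Kit is depleted without a surface gain, shorten the exposure before scaling up, since more cells would only supply more of a disturbed preparation.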